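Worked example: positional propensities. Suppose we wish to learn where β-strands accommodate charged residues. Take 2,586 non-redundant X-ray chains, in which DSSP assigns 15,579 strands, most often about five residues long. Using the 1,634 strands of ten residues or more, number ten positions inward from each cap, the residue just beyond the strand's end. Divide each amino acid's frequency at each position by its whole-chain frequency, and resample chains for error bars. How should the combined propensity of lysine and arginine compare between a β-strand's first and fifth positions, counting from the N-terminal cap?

The comparison depends on where each position lies in the folded protein. Position 1 adjoins a turn or loop, usually near the surface, where a charged group is readily solvated. In a strand of at least ten residues, position 5 has at least five more strand residues beyond it. It therefore lies in the body of the sheet, where burial is more common and valine, isoleucine and aromatic residues are favoured. Both positions share the same whole-chain denominator, so normalisation cannot alter their order.

The length filter deserves attention because it retains only about a tenth of the strands. Long strands often belong to extended antiparallel hairpins or sheets with an exposed face, which can accommodate lysine and arginine even midway along. That could narrow the contrast. Reversing it would require their middles to be more hospitable to charge than their loop-adjacent starts, which is unlikely. The filter also helps: the same 1,634 strands contribute at both positions, and position 5 is truly interior, whereas in a typical five-residue strand it would be the last residue.

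DSSP boundary assignment can also shift a cap by a residue, mixing neighbouring positions and the two faces of the sheet. This blurs the profile, but a one-residue shift does not exchange an end for a middle. Positions 1 and 5 also lie on the same face of a regular strand, so side-chain alternation should not confound their comparison.

The combined lysine and arginine propensity should therefore be higher at the first position than at the fifth. As rough estimates, it should be around or slightly above 1 at position 1 and about 0.7–0.9 at position 5, indicating that these long strands accommodate positive charge more readily at their starts than in their interiors.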